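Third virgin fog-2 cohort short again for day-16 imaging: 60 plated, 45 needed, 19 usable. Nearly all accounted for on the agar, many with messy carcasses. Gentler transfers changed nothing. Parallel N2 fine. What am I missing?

My best bet is rupture through the vulva, which can take half or more of a virgin fog-2 cohort. These females accumulate unfertilized oocytes, which may contribute, and rupture would explain messy carcasses despite gentler handling. Not every lab sees such heavy losses, so confirm it by looking for gut or gonad protruding at midbody in freshly dead animals.

The other candidate is a stray male, since prolonged contact with males shortens lifespan and mating allows death by internal hatching. Any shelled eggs or larvae, on the plate or inside a carcass, mean they weren't all virgins. In that case, pick females as L4s, recheck for males the next day, and discard plates with progeny. If your N2 get FUdR and the females don't, they aren't a fair comparison either.

For the next run, plan around the loss. At 19 out of 60, you need about 143 just to average 45, so I'd plate 180, at 10 to 15 per plate. Check a few plates daily and record when and how animals die, because carcasses soon become unreadable. Losses concentrated on particular plates suggest males or contamination, while evenly spread ruptures point to the virgin females themselves.

If ruptures start in the first week, thaw a fresh stock, though healthy stocks can rupture too. If most come just before day 16, consider imaging earlier. Brief mating can largely prevent rupture, but you may lose about as many to internal hatching instead. Whatever you choose, report the attrition, since the animals you image are a selected third of the cohort.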